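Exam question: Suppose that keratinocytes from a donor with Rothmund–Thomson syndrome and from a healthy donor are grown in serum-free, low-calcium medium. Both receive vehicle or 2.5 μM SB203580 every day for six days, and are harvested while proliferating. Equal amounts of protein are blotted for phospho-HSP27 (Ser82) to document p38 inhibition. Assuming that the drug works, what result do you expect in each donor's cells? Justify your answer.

Model answer: The measured event is separated from the drug's target by an intermediate enzyme, and can also be brought about by others. Closing one route to a shared product lowers that product only as far as the cell relies on that route, and this reliance may vary with donor and tissue.

Here the route runs from p38 through MK2 to HSP27. A decrease is plausible in the healthy keratinocytes, but would not guarantee one in the patient's, where an unchanged band could be mistaken for drug failure. In fibroblasts, limited evidence shows that Rothmund–Thomson cells can preserve phospho-HSP27 under effective p38 inhibition while normal cells lose signal. Since the mechanism is unknown, the same behaviour in keratinocytes can be suspected but not predicted.

The firmer expectation concerns p38's immediate substrate. Both donors' lysates should be blotted for total MK2, with the 45–50 kDa region well separated. Provided that vehicle gives a doublet, a working drug should abolish the upper, activated band and spare the lower. That change should be used to document inhibition, with phospho-HSP27 accepted only for a donor in whom it follows MK2 on this six-day regimen.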